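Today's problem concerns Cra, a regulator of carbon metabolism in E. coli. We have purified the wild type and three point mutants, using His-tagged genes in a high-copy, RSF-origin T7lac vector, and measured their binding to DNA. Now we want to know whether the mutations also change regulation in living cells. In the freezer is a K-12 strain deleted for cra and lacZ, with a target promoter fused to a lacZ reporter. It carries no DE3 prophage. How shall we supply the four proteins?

A high-copy T7lac plasmid can make modest, IPTG-adjustable amounts of protein without any T7 polymerase. A regulator is scarce to begin with, so modest can mean more than native. If you predicted a flat response and started subcloning, you might spend a week gaining nothing.

So transform the plasmids we have. Grow cultures at 0, 3, 5, 10 and 15 µM IPTG, plus 100 and 1000 µM. Notice how closely I space the low doses, because those may be all we need. Harvest at OD600 0.6 and immunoblot equal total protein, using anti-Cra antibody and the parent strain as a native reference. From that blot, pick doses that give all four proteins equal abundance. Then assay the reporter, with empty vector at each dose. An uninduced culture is no substitute, since it may already contain Cra.

The evidence for this is narrow and the mechanism untested, so our pilot blot decides. We subclone if the band is missing or ignores IPTG, or if we need an off state or levels no higher than native.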